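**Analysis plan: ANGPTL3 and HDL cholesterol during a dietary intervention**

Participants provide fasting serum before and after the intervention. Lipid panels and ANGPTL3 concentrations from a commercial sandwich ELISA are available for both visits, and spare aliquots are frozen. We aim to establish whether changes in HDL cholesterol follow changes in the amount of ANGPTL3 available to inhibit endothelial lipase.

**Exposure.** The primary exposure will be trimeric ANGPTL3. Inhibition requires trimers, yet full-length monomer appears to predominate in serum. The existing two-epitope ELISA detects both against a largely trimeric standard, so it probably overstates the active pool at least twofold.

**Measurement.** We will reassay aliquots using one N-terminal monoclonal, biotinylated for capture and separately labelled for detection. Only oligomers offer it a second binding site. The wild-type calibrator's trimer content will be checked by mass photometry.

**Acceptance criteria.** Pooled serum separated on Superdex 200 must yield a single early trimer peak. Added wild type must enlarge it, while monomeric L124A must enlarge the later total-ANGPTL3 peak with little trimer signal. Any cross-reactivity with purified ANGPTL3/8 will be corrected.

**Model.** We will regress HDL change on trimer change, reporting total ANGPTL3, ANGPTL3/8 and the trimer-to-total ratio alongside.

**Limitations.** Evidence for monomer predominance and a stable ratio comes from limited healthy material, so we will measure the ratio at both visits. We will not convert concentrations into percentage inhibition.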